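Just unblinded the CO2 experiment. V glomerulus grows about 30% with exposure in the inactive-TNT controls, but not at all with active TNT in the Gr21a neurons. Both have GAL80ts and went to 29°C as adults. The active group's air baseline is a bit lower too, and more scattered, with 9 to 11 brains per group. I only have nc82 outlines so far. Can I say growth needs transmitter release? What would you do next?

Not yet, because TNT can damage olfactory axons even when expressed only in adults, especially in young flies and with warmer induction. Injury could hide growth and explain the lower, scattered baseline, though so could sampling noise or developmental leak. Inactive TNT neither silences nor injures, so it can't separate the two. Since nc82 labels active zones from several cell types, its outlines can't tell you whether the sensory axons are healthy.

Also, growth in one group and no significant growth in the other doesn't establish a difference. Fit log volume against genotype, exposure and their interaction, using one value per brain and allowing unequal variances. If the interaction holds, you can say that adult TNT expression in Gr21a neurons reduces exposure-induced growth. Check how much growth the active group's confidence interval still allows before saying "abolishes."

Next I'd add membrane GFP in the Gr21a neurons and score beading, fragmentation and antennal cell counts blind. Compare your schedule with about eight adult days at 17°C, then four at 27.5°C during exposure. These are starting values, so check that older controls still show growth, and confirm the block by testing CO2 avoidance in siblings. Repeat all four groups at the mildest effective condition, measuring terminal volume in 15 to 20 brains each. Add nc82 samples before the shift. A deficit before warming suggests leak or background, which anti-TNT staining helps separate.

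Intact, silenced axons that still fail to show glomerular growth would support a requirement for release, of transmitter or neuropeptide. Meanwhile, have someone outline a CO2-insensitive glomerulus in recoded copies of your stacks to check for general size differences.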